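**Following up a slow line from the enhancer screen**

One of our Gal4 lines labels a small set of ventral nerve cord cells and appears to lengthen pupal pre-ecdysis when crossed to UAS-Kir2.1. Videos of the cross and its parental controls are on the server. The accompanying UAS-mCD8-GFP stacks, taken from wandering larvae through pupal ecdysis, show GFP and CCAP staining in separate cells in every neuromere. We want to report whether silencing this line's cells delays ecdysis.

1. **Score the existing cross against both parental controls.** For each animal, subtract the time of pre-ecdysis onset from the time of ecdysis onset. This comparison answers the question directly. Hide the genotypes from the scorer and keep the onset criteria fixed, so that expectations cannot shift the times.

2. **Record why no protective transgene is needed.** Choosing a Gal80 takes care when a driver is also active in neurons that must keep working. With MIP-Gal4, for example, CCAP-Gal80 leaves residual activity in the ecdysis-initiating cells of abdominal neuromeres 1–4, and a bursicon Gal80 is the better starting point. Our stacks place this driver outside the CCAP cells in all segments, including at the stage we score. There is no Gal4 activity in those cells to suppress, so comparing Gal80 lines would add nothing.

3. **Keep animals that never switch in the data.** Enter how long each was observed after pre-ecdysis began, and mark it as not having reached ecdysis. Dropping these animals would remove the strongest delays. Exclude videos that miss the start of pre-ecdysis, because they provide no starting time.

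4. **Estimate the delay relative to each control.** Treat each animal as one observation. Report median intervals and their uncertainty, using time-to-event curves if some recordings end before the switch. Require a difference from both controls, because either insertion or its genetic background could affect timing alone.

5. **Check that the groups were handled alike.** Confirm matching temperature and staging from the recording sheets, and account for recording day if sessions differ. These conditions can alter timing regardless of genotype.

6. **Give the result its usual reading.** If the cross is slower than both controls, report that expressing Kir2.1 in this line's cells delays ecdysis. Include the double staining, since it shows which cells were manipulated. Whether they act through the CCAP neurons is a question for a later circuit experiment.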